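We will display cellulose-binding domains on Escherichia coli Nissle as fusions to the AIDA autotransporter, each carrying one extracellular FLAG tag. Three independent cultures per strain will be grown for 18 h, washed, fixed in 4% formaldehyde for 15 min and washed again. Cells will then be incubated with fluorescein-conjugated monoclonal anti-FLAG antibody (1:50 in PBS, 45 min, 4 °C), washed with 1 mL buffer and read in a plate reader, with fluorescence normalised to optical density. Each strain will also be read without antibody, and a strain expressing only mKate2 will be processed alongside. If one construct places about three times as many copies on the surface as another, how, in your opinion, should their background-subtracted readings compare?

Each fusion carries one FLAG tag and is detected with a directly labelled monoclonal antibody, so bound fluorescence should scale with the number of accessible copies. Formaldehyde fixation without permeabilisation leaves the outer membrane largely closed to antibody, which restricts labelling mainly to the surface. A 1:50 dilution of a typical stock gives roughly 100 nM antibody, ordinarily enough to label a small cell sample in 45 minutes. Dividing by optical density then gives a relative measure of display per cell.

One might ask whether the antibody could stick to the AIDA anchor or the cellulose-binding domains themselves, since the mKate2 strain has neither and would not reveal this. To distort the comparison, such binding would have to survive washing and rival the high-affinity recognition of FLAG. There is little reason to expect that. The anchor is mostly buried in the outer membrane, and cellulose-binding domains recognise glucan chains, which the antibody's own glycans do not resemble. Any weak binding to the shared anchor would also rise with copy number, leaving the ratio about the same. This possibility does not warrant changing the design.

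The planned controls cover the background that does contribute. Unstained samples measure each strain's autofluorescence, while the stained mKate2 strain measures general sticking to fixed cells and antibody remaining after the wash. Subtract each strain's unstained value, then subtract the corresponding stained-minus-unstained value for the mKate2 strain, using readings normalised to optical density throughout. Raw readings will differ by less than threefold because they share this baseline.

The construct with three times as many surface copies should give about three times the background-subtracted fluorescence per unit of optical density, within the scatter of the three cultures.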